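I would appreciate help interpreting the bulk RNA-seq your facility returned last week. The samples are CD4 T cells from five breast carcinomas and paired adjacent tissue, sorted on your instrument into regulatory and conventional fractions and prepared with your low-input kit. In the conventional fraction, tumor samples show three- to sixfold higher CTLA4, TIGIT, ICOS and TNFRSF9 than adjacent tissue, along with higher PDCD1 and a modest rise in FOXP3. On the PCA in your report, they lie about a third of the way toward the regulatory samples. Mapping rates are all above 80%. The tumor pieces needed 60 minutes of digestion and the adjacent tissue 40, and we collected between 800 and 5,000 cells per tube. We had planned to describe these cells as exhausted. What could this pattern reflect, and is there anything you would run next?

My best bet is activated, antigen-experienced conventional cells, Treg-like cells in the conventional gate, or both. I would hold off on "exhausted," because all four genes are high in both activated cells and tumor Tregs, and activation also raises PDCD1 and FOXP3.

Check the sort gates and carryover first, since a mixture could produce that PCA position. Did your conventional gate admit CD25+CD127+ cells? In blood these are mostly conventional, but in breast tumors they can resemble activated Tregs, so even a clean sort could give this pattern. For each patient, compare FOXP3, IKZF2, CCR8 and LRRC32 between the tumor fractions on a linear scale. If the conventional sample has a consistent share of the Treg level, say 20 to 30%, suspect a mixture, though bulk RNA cannot distinguish that from an intermediate state. If those genes stay low while CXCL13, TOX, IFNG and HAVCR2 rise, chronic stimulation is more likely. Next time, take only CD25-negative cells as conventional, leave a wider gap, and collect CD25+CD127+ cells separately.

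The longer digestion could contribute, so check FOS, JUN and HSPA1A, and match the times in future. Also see whether the shift tracks cell number or genes detected, as good mapping does not exclude low library complexity.

Next I would stain two or three new pairs for FOXP3, Helios, CTLA-4, PD-1, TIGIT and CD39 alongside your sort markers, including CD25 and CD127. This shows whether FOXP3-negative cells carry these proteins and how many Treg-like cells fall in your conventional gate. If it remains ambiguous, single-cell RNA-seq should separate the populations. Calling them exhausted would also need reduced cytokine production on restimulation, so for now I would write "increased expression of activation and inhibitory receptor genes."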